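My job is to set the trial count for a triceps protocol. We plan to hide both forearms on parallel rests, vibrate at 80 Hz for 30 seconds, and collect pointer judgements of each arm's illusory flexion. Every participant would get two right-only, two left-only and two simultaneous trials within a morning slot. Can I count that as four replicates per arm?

Pooling assumes that a limb's reading is the same quantity whether its aligned partner is stimulated or quiet. If the senses work partly by comparing partners, those are separate conditions, and averaging them builds in a bias that repetition won't remove.

Half of each arm's readings would come with the opposite triceps vibrating. I suspect that these would be smaller, pulling down the mean and passing for trial-to-trial noise.

My grounds come from the biceps. There, pointing to one hidden arm doesn't exclude the other: vibrating both with the forearms parallel costs about 2–3° of illusory extension, probably through a comparison of spindle signals. The loss mostly vanishes with the other arm rotated outward. I can't assume any of that for triceps.

For now I'll count only two replicates per arm, and schedule a pilot. It will cross opposite-arm vibration, on or off, with that forearm parallel or turned out 90° at equal elevation. Three randomised repeats make twelve trials per judged arm. I'll use the variability of the paired differences to size a check for a 2° effect, and pool only in a posture where the difference proves negligible.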